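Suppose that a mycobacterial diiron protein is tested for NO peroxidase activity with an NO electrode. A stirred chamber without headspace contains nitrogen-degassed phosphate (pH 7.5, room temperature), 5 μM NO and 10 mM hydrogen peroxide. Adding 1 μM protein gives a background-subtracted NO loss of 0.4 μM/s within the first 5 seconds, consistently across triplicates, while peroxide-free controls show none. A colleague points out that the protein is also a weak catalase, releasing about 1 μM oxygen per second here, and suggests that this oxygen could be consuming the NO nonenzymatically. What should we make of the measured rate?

The electrode assay relies on NO being stable in an oxygen-poor solution, and your protein makes oxygen, so your colleague's suggestion deserves a calculation. The peroxide-free control cannot settle it, because omitting peroxide removes both activities.

Aqueous autoxidation consumes NO at k[NO]²[O₂], with k roughly 8 × 10⁶ M⁻² s⁻¹. After five seconds you have about 5 μM oxygen and at most 5 μM NO, giving roughly 0.001 μM/s, some 400 times below your rate. Even air-saturated buffer would give only about 0.05 μM/s. Matching 0.4 μM/s would take around 2 mM oxygen, more than saturation with the pure gas. The reaction's reputation for speed comes from much higher NO concentrations.

The method also assumes that the electrode follows NO alone, and 10 mM peroxide is a demanding background. However, catalase activity removes only about 10 μM peroxide in five seconds, or 0.1%. For that to mimic your 2 μM drop, the peroxide would have to produce a baseline equivalent to about 2 mM NO, which you could not have missed.

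I would accept the measured rate as protein-catalysed, peroxide-dependent NO consumption, consistent with NO peroxidase activity at an apparent turnover of about 0.4 per second under these conditions. Nonenzymatic reaction with the released oxygen contributes well under 1% in your measurement window and needs no correction. Keep using the early slope, since NO depletion will soon bend the trace.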